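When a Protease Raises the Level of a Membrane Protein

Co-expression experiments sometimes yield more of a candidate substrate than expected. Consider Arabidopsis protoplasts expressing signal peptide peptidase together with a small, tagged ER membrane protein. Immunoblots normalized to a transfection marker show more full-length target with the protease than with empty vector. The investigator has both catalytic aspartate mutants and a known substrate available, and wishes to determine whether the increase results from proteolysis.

Begin by obtaining a mutant that cannot cleave but still has both aspartates. Try several substitutions in the conserved PAL motif, and retain one with normal expression and localization and no detectable activity. This construct matters because the aspartates can also contribute to binding that protects an uncleaved partner. Aspartate mutants alone, even when they agree, establish only that those residues are needed.

Assemble a panel of empty vector, wild type, both aspartate mutants and the PAL mutant. Add a cleavage-competent variant altered beside an aspartate to reveal the effects of local disturbance. Test each with the known substrate and with the target.

Express normalized target levels as R = (mutant − vector)/(wild type − vector). Zero represents complete loss of the effect, and one represents full retention. Report uncertainty across independent protoplast preparations, because failure to differ significantly from wild type is not proof of equivalence.

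Measure association in parallel by co-immunoprecipitation. Correct for recovered target, since its abundance varies between samples, and include a related protease located in the same compartment as a specificity control.

Any inactive mutant with R near one shows that proteolysis is not required. When the PAL mutant retains the effect and the aspartate mutants lose both effect and binding, protective binding at the active site is favored. When all lose the effect but continue to bind, proteolysis is favored. Loss of both properties throughout leaves the mechanism unresolved.

Probe active-site occupancy by asking whether the target inhibits substrate cleavage by this protease while sparing its relative. Measure mRNA, and preferably turnover, before claiming stabilization. Then examine endogenous proteins, since inhibition under overexpression may be irrelevant in the plant.

Support for this approach comes from one mammalian pair, with the binding site inferred without a structure. How often such protection occurs is unknown, and PAL substitutions may themselves impair binding in other pairs.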